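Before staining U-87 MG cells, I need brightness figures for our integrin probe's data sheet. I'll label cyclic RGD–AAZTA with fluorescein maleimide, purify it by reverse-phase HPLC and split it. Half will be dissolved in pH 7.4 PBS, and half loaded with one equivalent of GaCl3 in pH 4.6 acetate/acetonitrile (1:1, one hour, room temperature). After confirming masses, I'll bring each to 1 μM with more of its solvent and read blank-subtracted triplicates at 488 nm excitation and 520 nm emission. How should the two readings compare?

Fluorescein owes its brightness at 488 nm to its dianion, which forms with a pKa of about 6.4. At pH 7.4, roughly 90% of the dye is in that form. At pH 4.6 very little is, and the monoanion and neutral forms absorb less at 488 nm and emit less efficiently. Acetonitrile further favours the neutral forms, including the colourless lactone.

An hour in mild acid would not matter if the dye were then returned to neutral buffer, because protonation is reversible. However, you are diluting each half in its own solvent, so the gallium sample will still be in acidic 50% acetonitrile when you read it. It should be much dimmer than the PBS sample, by roughly tenfold or more, even with correct masses and equal concentrations. Blank subtraction cannot correct this. Gallium itself is unlikely to contribute much, since it is a closed-shell ion held by the AAZTA, but any effect it has would be hidden by the solvent difference.

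For the data sheet, exchange the loaded probe into pH 7.4 PBS, or dilute it at least a hundredfold from a concentrated stock. Check the final pH, match the residual acetate and acetonitrile in the unloaded sample, and read both at 1 μM. I would then expect similar brightness, and those are the figures relevant to staining your cells.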